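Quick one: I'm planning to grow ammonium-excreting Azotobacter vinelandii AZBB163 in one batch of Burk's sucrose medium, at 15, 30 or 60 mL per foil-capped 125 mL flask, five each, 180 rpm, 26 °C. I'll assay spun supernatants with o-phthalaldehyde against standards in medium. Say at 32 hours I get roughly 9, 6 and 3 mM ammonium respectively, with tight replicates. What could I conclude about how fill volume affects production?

In a shaken flask, oxygen enters through the liquid surface, so a smaller fill gets more oxygen per millilitre. Azotobacter respires very quickly to power nitrogen fixation, so aeration readily limits it. Your assay then reports the ammonium concentration that has accumulated, and standards in medium account for the matrix.

Evaporation does concentrate small fills more, but under foil at 26 °C for 32 hours I'd expect a loss of roughly a millilitre or less. Turning 3 mM into 9 mM would take about 10 of your 15 mL, so that can't explain it.

You could conclude that smaller fills give a higher ammonium titre at 32 hours, with 15 mL giving threefold the concentration, and average production per millilitre, of 60 mL. Better oxygen supply is the likely reason, although these data don't separate more cells from more output per cell. The totals are about 135, 180 and 180 µmol per flask, so use 15 mL for the highest concentration, or 30 mL for the same total as 60 mL at twice the strength.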